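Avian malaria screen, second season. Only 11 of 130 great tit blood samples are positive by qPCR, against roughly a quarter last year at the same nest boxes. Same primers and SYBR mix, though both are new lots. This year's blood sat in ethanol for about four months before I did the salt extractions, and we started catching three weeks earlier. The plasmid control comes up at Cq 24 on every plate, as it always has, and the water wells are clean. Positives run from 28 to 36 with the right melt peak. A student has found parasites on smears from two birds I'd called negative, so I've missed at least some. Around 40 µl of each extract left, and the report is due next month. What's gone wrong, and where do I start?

My best bet is that this year's extracts are hiding weak infections, through inhibitors or too much host DNA. Bird blood yields a lot, and salt preps can carry over haem, salt and ethanol. Your plasmid tests none of that. Four months in ethanol is normally harmless, though the hardened blood can digest poorly.

Start by measuring DNA concentrations and having the two smears checked, since Leucocytozoon is common in great tits and your primers may not detect it. Then run one plate with those two birds, six other negatives and a few of last year's weak positives. Test each neat, at 1:10 and spiked with about 100 plasmid copies, using 2 µl per well. Add a host gene and a plasmid series down to a few copies.

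- If dilution rescues samples or the spike is delayed, it's the extracts. Normalise to last year's input, or about 20 ng per reaction, add BSA at 0.4 µg/µl, and clean up any that still fail.
- If the host gene is late but the spike is fine, recovery was poor. Re-extract any remaining blood, drying off the ethanol and digesting overnight.
- If last year's positives or the lowest standards fail, suspect the new lots, as a control at Cq 24 can hide lost sensitivity. Swap primers and mix one at a time.
- If everything passes but those two birds stay negative, suspect a primer mismatch. Run the standard nested cytochrome b PCR, which covers all three genera, and sequence the products.

Part of the drop may be real, because catching earlier can put you ahead of the spring relapse. Compare the years over matching dates and ages, which costs no extract.

Once you have a fix, rerun all 130 in duplicate, leaving enough for nested PCR as your fallback. If time runs out, report 8.5% as a minimum, with the smear results, and don't call it a decline.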